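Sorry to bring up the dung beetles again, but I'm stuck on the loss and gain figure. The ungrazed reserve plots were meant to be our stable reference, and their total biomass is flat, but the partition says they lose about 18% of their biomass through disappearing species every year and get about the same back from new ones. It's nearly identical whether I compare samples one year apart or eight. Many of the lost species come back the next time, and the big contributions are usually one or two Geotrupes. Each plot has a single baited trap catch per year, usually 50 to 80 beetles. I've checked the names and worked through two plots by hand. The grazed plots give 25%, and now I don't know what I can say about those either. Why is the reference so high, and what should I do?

Your 18% is most likely sampling noise. A catch of 50 to 80 beetles often misses scarce species, and one or two heavy Geotrupes carry a lot of biomass, so the partition records big losses and gains as they drop in and out. Real directional turnover should grow between one year and eight.

To check, randomly split each catch's individuals into halves, A and B, and partition them against each other in both directions. This is your zero-year baseline, which keeps out the real change that pooling years would mix in. Then compare years using those same halves, A with A and B with B. If losses and gains stay at the baseline, your reference shows no detectable turnover. Halves miss more species, so expect figures above 18%. Splitting ignores clumping at bait and trapping weather, so a small excess could still be noise.

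Give the grazed plots their own baseline, because smaller catches or more large, scarce species could produce 25% by themselves. Then compare the excess over baseline between treatments, using plots as replicates, and see whether it grows with the interval. Until then, don't interpret the gap as a grazing effect.

Repeat the analysis without Geotrupes to show their influence, and try pooling equal blocks of two or three years. If noise still dominates, report total biomass and abundance trends for common species or functional groups. Next season, run three to five traps in some plots of each treatment, at least 50 m apart if space allows, to measure the apparent turnover within a single year and check whether splitting understates it.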